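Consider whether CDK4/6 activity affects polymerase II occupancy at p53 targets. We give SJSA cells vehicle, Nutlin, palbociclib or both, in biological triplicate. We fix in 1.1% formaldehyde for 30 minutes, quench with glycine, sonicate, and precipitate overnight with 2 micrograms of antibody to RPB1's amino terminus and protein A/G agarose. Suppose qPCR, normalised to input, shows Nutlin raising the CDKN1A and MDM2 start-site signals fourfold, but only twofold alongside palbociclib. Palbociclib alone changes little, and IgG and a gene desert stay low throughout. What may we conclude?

I picture an SJSA cell meeting Nutlin. Its p53 escapes MDM2, builds up and helps bring polymerase to CDKN1A and MDM2. With palbociclib present, Rb also loses phosphorylation and the cell drifts towards G1 arrest. Could arrest alone halve the signal? Input normalisation handles changes in DNA copy number, including the MDM2 amplification, and Nutlin already arrests these cells. Palbociclib alone also changes little, which argues against a general loss of polymerase, though an indirect effect on induction remains possible.

Then formaldehyde arrives. Crosslinking starts trapping polymerase within minutes, so the cell isn't spending half an hour mounting a new response. Thirty minutes is fairly long and may reduce shearing and recovery, but every arm experiences it, and the clear induction over low IgG and gene-desert signals shows that the chromatin is usable.

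Overnight, the trapped polymerase meets the antibody. I wonder whether palbociclib could have made it harder to recognise. The phosphorylation that changes during initiation and elongation lies mainly on RPB1's carboxy-terminal tail, while this antibody binds the other end. Masking would have to hide about half the polymerase at both promoters in the combination while sparing it under palbociclib alone, and I see no reason to expect that. Cross-reactivity would similarly require another protein to supply much of the induced signal at both start sites, which is unlikely.

I conclude that palbociclib blunts the Nutlin-induced rise in total polymerase II occupancy at these two start sites, from fourfold to twofold, with little effect on basal occupancy. That supports CDK4/6 activity contributing, directly or indirectly, to polymerase accumulation at activated p53 targets. Reduced recruitment is the likeliest reading, although start-site occupancy alone doesn't separate recruitment from residence time or measure transcript output.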